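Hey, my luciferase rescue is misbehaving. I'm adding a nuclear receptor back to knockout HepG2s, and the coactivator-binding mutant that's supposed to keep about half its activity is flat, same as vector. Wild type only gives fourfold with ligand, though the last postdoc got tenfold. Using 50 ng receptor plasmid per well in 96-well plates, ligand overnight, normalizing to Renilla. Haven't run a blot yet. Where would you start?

I'd restore the wild-type response first, and blot both constructs in parallel. Half activity would currently be only about 2.5-fold, so the mutant could be getting lost in a weak assay. Compare your raw firefly and Renilla counts with the postdoc's, then consider these causes in order.

1. Serum ligands may be raising the baseline. If vehicle wells are high, switch to charcoal-stripped serum 24 hours before treatment, and omit phenol red for an estrogen receptor.

2. You may have too much receptor, which can raise basal activity and sequester coactivators. Try 2, 5, 15 and 50 ng, keeping total DNA constant with empty vector.

3. The ligand may have deteriorated. If the baseline is normal but induced counts are low, run a dose response with fresh stock.

4. Transfection or normalization may be off. Low counts in both channels call for fresh, well-dispersed HepG2s and reverse transfection. If ligand raises Renilla, change its promoter or normalize to protein.

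One plate of wild type, crossing the DNA titration with both sera and old versus fresh ligand, should separate these.

If the mutant is missing on the blot, reprep and sequence the whole plasmid. If it expresses normally but stays flat at saturating ligand once wild type recovers, it may really be more defective in HepG2s, so try the cells and reporter originally used.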